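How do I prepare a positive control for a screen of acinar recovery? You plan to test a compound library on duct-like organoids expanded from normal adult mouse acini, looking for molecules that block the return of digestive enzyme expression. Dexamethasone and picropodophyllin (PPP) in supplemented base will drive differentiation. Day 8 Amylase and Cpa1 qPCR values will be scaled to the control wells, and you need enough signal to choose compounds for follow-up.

Remove dexamethasone and PPP on day 4. Use them at 10 µM and 0.2 µM respectively until then, and finish the run in base with all its supplements, including nicotinamide. Apply the same exchange to test wells, replenishing the library compounds or vehicle.

A single medium is easier to automate, but it deprives the control of the strong late induction that your hits are supposed to block. In the last four days, dexamethasone itself reduces both readouts and PPP reduces Amylase. A weak control leaves little room to detect further inhibition, making the shortlist less reliable. The cause of this suppression, whether a shift in cell state or too much total exposure, is undecided. Withdrawal is effective in either event.

Do not pass a plate because Krt19 and Mki67 have dropped, as they do so on both schedules. If the enzyme signal stays weak despite withdrawal, examine passage number, expansion medium, genotype and drug activity.

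Program the day 4 exchange, and rank compounds only on plates whose controls show clear Amylase and Cpa1 induction.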